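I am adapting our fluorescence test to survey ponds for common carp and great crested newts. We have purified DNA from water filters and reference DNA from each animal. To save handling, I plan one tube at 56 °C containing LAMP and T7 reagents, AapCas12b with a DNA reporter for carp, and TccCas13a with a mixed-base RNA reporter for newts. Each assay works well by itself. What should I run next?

Run the combined mixture with plenty of carp DNA and no newt DNA, beside a no-target tube. Once carp activates AapCas12b, it may also cut the mixed-base reporter and suggest newts where none live. Experience with this pairing is mixed, and blanks alone cannot settle it.

Keep your design if the newt channel matches the blank. Should it brighten, limit TccCas13a to an internal control and detect newts with HheCas13a and a poly(U) reporter, since AapCas12b spares poly(U). HheCas13a sometimes fails in one pot, so establish a usable signal with your primers and guides before surveying.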